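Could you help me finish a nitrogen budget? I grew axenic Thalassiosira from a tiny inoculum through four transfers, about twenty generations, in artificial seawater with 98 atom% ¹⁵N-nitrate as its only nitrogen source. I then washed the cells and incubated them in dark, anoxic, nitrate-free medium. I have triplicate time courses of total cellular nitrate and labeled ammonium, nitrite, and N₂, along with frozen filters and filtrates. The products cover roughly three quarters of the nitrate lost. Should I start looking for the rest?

Yes, calculate the budget with your medium's enrichment and go on to look for the remainder. A gap can be misleading when cells grown on ordinary nitrate receive tracer only briefly, because their leftover store yields unlabeled products. Your cells built their store over twenty generations on the labeled source. Whatever the inoculum carried has been diluted about a millionfold, so 0.98 is the appropriate value and a separate isotope assay of the store is unnecessary.

I would proceed in this order.

1. Express all measurements as moles of nitrogen per bottle. Allow for liquid withdrawn during sampling and for gas in any headspace.

2. Calculate the increase in excess ¹⁵N in each product. For N₂, add excess ²⁹N₂ to twice excess ³⁰N₂, since the heavier molecule carries two labeled atoms.

3. Divide each increase by 0.98 times the fall in cellular nitrate. That factor changes the yields by only about 2%, so it will leave your shortfall essentially intact.

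4. Sum the yields for each replicate and calculate a confidence interval. Check your standards for losses during analysis. If recovery remains clearly below 100%, there is nitrogen to find.

5. Measure nitrate in the filtrates. Nitrate that leaked from the cells counts as a loss from the store even though it was never reduced, and this is the easiest explanation to test.

6. Examine the filters for retained products, including intracellular ammonium if your assay covered only the medium. Assimilation is also possible, but your biomass is already labeled throughout, so a small addition to organic nitrogen will be hard to resolve.

7. Plot all recovered pools against time, and check that they rise as the store falls.

Report the measured yields with their uncertainties, and describe anything still outstanding as unrecovered. Assign it to a particular process only when you have measured that process.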